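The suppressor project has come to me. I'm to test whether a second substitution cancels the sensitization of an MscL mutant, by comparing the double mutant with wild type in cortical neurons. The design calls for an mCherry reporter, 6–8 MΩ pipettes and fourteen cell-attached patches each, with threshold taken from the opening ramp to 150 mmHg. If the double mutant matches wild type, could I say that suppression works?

I'd be arguing from sameness, using a measurement made before the material around the channel has had any chance to give. Whatever shields two sensors from a force can make them agree. A match is informative only if the assay could have told them apart.

In a fresh neuronal patch, the cytoskeleton probably provides such shielding. Early ramps often evoke partial responses, in which even a sensitized mutant can look like wild type. Its lower threshold appears only in the full responses that develop with repetition. That rests on one mutant, but it means I could credit the second substitution with a rescue that it never performed.

I'll add the single mutant as a positive control, and give every patch about ten cycles with recovery between them. With genotype and pressure masked, I'll separate the small bursts from the larger, steadier currents that shut sharply on release, and average each class within each cell. Patches that never convert will be counted, but will supply no full threshold. I'll claim suppression only if, on full responses, the single mutant opens at clearly lower suction while the double mutant sits with wild type.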